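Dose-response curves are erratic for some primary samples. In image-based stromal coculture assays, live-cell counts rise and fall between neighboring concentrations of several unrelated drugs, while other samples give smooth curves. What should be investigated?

Investigate uneven plating and stromal detachment first. Jagged curves across unrelated drugs usually reflect how many cells reached each well or could be counted there, and poorly viable thaws release DNA that makes cells aggregate. Look at the images and the scatter among vehicle wells. If counts vary over intact stroma, use DNase during thawing, remove dead cells, pass through a 40 micron strainer and keep the suspension mixed while dispensing.

Holes, mixed clumps and low stromal counts point to detachment, which primary leukemia cells can cause when added in fresh serum-free medium. Try suspending them in centrifuged screening medium conditioned on stroma for three days, added to the existing medium as one third of the final volume. It may not help with every feeder, so compare with fresh medium.

Next, check whether too few cells are being counted. Samples that survive poorly give noisy curves, since 100 cells carry about 10% sampling error alone. Image the whole well, seed more or shorten the assay.

Then inspect segmentation overlays in the peak and trough wells. Clustered blasts, cells beneath the stroma and unusually large nuclei can be missed or called stroma. Additional focal planes, a CD45 stain or retraining should help.

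Finally, plot leukemia and stromal counts by plate position and dispense order. Stripes suggest a dispenser fault, gradients suggest settling, and edge patterns suggest evaporation. Suspect drug transfer only if the problem follows a run or source plate.

The quickest decisive experiment is a vehicle-only plate with one bad and one good sample, with and without cleanup, imaged after settling and at endpoint. Early scatter points to plating, and later scatter to detachment or survival. For existing data, use area under the curve with a quality flag, and repeat the worst samples, including any with strong detachment.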